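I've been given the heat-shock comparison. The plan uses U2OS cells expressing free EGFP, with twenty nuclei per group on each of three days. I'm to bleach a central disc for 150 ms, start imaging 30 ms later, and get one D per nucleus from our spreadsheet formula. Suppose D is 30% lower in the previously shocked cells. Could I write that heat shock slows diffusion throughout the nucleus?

That sentence describes all the molecules, yet the calculation assumes from the outset that they behave alike. A model with one adjustable rate has to express any late-arriving minority as general sluggishness. It gets worse when marking takes time, because whatever stays put receives the largest dose.

So if shock leaves a few percent of EGFP crawling, those molecules will bleach deeply and hold back recovery. My spreadsheet could report a lower D while the fast molecules hadn't slowed at all. Treating 150 ms as an instant would depress the estimate as well.

I can't assume that pool exists, since some labs detect one and others don't. I'll check by simulating the bleach and the 30 ms gap within the measured outlines, initially with one component in each group. Next I'll average residuals across nuclei and look for an early mismatch on all three days. A second pool, started at 5% and 1 µm²/s, stays only if it removes that mismatch. Then I'll compare fast D and slow fraction separately, resampling independent experiments, and claim general slowing only if the fast D falls.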